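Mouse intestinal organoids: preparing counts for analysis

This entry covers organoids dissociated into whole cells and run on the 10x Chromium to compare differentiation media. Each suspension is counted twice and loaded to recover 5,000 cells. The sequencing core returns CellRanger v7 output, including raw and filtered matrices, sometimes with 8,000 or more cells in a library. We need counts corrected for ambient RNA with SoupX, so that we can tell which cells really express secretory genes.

1. Plot log UMIs per called barcode. Surplus calls with a separate low peak suggest empty droplets, which can inflate SoupX's estimate severalfold and cause overcorrection.
2. If both appear, rerun CellRanger with `--force-cells=6000`. The 20% margin leaves room for good cells.
3. Replot, and raise the cap if the low peak has vanished, because you may be cutting real cells.
4. Remove barcodes below each library's own trough, since depth varies. Spare any cluster with distinctive markers.
5. Recluster and run SoupX with the complete raw matrix. Try nearby caps, because a trustworthy estimate should barely move.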